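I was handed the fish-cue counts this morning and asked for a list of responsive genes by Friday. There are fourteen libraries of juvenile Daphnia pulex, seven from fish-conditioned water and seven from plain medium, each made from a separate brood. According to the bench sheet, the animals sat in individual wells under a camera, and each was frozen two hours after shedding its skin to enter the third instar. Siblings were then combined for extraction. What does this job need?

First I check what started the sampling clock. Broods collected by age late in an instar can straddle molt sub-stages, which may outweigh the cue and fall unevenly between treatments. That would call for measuring the premolt markers kkv and nvd1, comparing within sub-stages, and modeling leftover phase.

Here the clock started at each animal's own observed molt. They are all equally postmolt, even if the cue changed when they got there. I'll run normal quality checks, keep every sound library, fit `~ treatment`, and report genes at my usual false discovery rate.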